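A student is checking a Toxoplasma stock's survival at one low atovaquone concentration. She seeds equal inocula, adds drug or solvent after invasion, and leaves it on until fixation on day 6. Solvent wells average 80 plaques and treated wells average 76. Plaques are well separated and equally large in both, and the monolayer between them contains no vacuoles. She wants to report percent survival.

**How do these counts arise?** Each plaque records a parasite that survived and multiplied enough to clear host cells. Slow survivors, such as some mitochondrial DNA repair mutants in atovaquone, can leave wells blank at day 6 and need about twelve days under drug.

**Does that apply here?** It does not. Treated plaques are already plentiful and full-sized, with no vacuoles lagging behind. Waiting would only risk merging them.

**What should she report?** She should use the ordinary day-6 counts, giving 100 × 76 / 80, or 95% survival at this concentration.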